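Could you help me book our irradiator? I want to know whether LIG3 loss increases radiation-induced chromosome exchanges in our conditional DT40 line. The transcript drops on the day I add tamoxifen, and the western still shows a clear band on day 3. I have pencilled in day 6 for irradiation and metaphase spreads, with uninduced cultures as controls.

Book days 3 and 3.5 provisionally. LIG3 activity collapses by days 2 to 3 despite a lingering band, and apoptosis starts around day 4, so day 6 would give you dying cells.

Labs report mixed results, so run a pilot. Each day, score apoptosis and test induced and control whole-cell extracts on linearized plasmid, calculating products/(products + linear substrate) from a gel. This mainly measures LIG3, even though living cells also repair breaks with LIG1 and LIG4. Irradiate and collect spreads while joining is minimal and apoptosis remains low, whatever the western shows.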